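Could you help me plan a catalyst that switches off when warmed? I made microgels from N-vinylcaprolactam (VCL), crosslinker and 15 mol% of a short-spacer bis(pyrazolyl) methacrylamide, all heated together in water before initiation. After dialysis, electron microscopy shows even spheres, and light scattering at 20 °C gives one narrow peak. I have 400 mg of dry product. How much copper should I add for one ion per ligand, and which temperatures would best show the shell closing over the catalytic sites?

Both answers depend on composition, and your particles may contain almost no VCL. A fast comonomer with hydrophobic groups beside the backbone can shut VCL out while still forming excellent spheres. Dosing from the feed would then supply far too little copper, and there would be no shell to close.

1. Record proton NMR of a weighed dry portion, m grams, in CDCl₃ with a known amount of benzyl benzoate.
2. Choose a pyrazole peak above 6 ppm that avoids the standard. Divide its integral per proton by the standard's, then multiply by the moles of standard to get ligand moles, n.
3. Neglecting crosslinker, calculate VCL moles as v = (m − nM)/139.2, where M is the comonomer's molar mass. Compare n/(n + v) with 0.15.
4. Base your dose on n/m moles of copper per gram.
5. Compare sizes at 20 and 50 °C before choosing reaction temperatures.

If size stays constant and poly(VCL) signals are missing, remake the support, preferably with a long-spacer methacrylate. Adding your present ligand about three minutes after initiation reduces enrichment, but does not remove it.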